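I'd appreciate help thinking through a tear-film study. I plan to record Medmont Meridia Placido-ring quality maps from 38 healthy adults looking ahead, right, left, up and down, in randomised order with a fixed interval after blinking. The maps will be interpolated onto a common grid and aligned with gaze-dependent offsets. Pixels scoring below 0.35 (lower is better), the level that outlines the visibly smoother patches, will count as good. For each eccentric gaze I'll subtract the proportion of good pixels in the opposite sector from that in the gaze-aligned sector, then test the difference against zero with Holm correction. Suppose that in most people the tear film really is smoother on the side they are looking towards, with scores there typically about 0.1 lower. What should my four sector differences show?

My first thought is about the 0.35 cut-off, since it was chosen by eye. Could a slightly different value erase or reverse the effect? If scores in the gaze-aligned sector are shifted down by about 0.1, more of them will fall below any threshold that lies within the bulk of the distribution. To lose the effect, I would need a cut-off so extreme that almost every pixel passes or fails in both sectors. To reverse it, I would need the sectors to have very different spreads, so that their cumulative distributions cross. Since 0.35 outlines visible patches, it evidently sits within the working range, and nothing here suggests such a crossing. I would expect 0.30 or 0.40 to change the size of the difference while leaving its sign alone.

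Next I wonder about coverage. Lids, lashes and the nose obscure different parts of the rings as the eye turns, and interpolation could fill those gaps with misleading scores. To cancel a real shift of 0.1, though, that would have to affect a substantial part of one sector in most participants. With unmeasured areas masked and proportions calculated over valid pixels, I would mainly expect extra noise, particularly in vertical gaze.

For scale, if pixel scores have a standard deviation of roughly 0.15 to 0.2 and centre near the threshold, a 0.1 shift changes the good fraction by roughly 20 to 25 percentage points. It would be less in eyes that are nearly all good or all poor. Even a mean difference of 10 points with a between-person standard deviation of 15 would give a t value of about 4 with 38 people.

So I expect all four differences to be positive, with more good pixels on the gaze-aligned side, probably by roughly 10 to 25 percentage points. They should survive Holm correction, although a few individuals will go the other way and the vertical estimates may be less precise.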